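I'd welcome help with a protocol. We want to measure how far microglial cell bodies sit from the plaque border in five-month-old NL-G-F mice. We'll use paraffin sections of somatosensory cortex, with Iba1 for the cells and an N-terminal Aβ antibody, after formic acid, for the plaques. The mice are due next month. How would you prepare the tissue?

Every distance you measure will start from a border that has been through processing. If a structure is insufficiently stabilised, later treatment may blur that border and shift all the measurements tied to it. Here a hazy plaque could seem to engulf nearby microglia, and you might overstate their contact with amyloid.

In these mice, standard paraformaldehyde fixation with formic acid retrieval does give diffuse N-terminal staining, possibly because young plaques fix weakly. Davidson's fluid gives solid plaques, so start there. Mix 37% formaldehyde, 95% ethanol, glacial acetic acid and water at 2:3:1:3, and immerse the brains for a day immediately after PBS perfusion. Use 98% formic acid for four minutes on dewaxed sections.

I can't promise that your Iba1 antibody will tolerate this. Pilot a few mice with one hemisphere in each fixative, and compare both plaque edges and microglial staining at identical settings before committing the cohort.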